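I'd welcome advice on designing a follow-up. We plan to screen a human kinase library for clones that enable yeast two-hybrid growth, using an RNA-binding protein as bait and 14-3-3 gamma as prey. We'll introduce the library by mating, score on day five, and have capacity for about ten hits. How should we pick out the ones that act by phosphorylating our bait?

Bear in mind that your readout says the partners met, and nothing about how. With such assays, you can shut down a real mechanism and see no change because another carries the load. Cell biologists meet this when they remove a Golgi sorting factor and find cargo departing on schedule, through apparently unsorted tubules.

Your prey binds many kinases. A hit could therefore both phosphorylate the bait and fasten it to the prey, and fastening alone can probably satisfy a sensitive reporter. If you kept only hits whose dead mutants stopped growth, you could reject some of the very kinases you want.

Do run dead-kinase and empty-prey controls, but discard only irreproducible or prey-independent hits. Growth with a dead mutant leaves the phosphorylation question open. Take every remaining hit into mammalian cells, expressing bait alongside active kinase, dead kinase or empty vector at comparable levels. Stain the immunoprecipitated bait for phosphoprotein and normalise to total protein, which requires no knowledge of the site. Then pull down bait with recombinant 14-3-3 and normalise to input. Pursue kinases whose active form exceeds both controls on both measures, beyond replicate scatter, and report the others as "not detected".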